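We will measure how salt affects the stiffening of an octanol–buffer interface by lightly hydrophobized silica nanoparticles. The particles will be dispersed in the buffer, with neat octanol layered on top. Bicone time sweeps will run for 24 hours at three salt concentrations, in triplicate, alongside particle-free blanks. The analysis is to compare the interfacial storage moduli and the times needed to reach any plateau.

The moduli will be interpreted in the standard way. Sediment can be mistaken for a film when dense particles start in the upper phase, as with hydrophobized silica dispersed in octanol over buffer. Here the silica starts in the lower phase, so any that sinks moves away from the interface, and no cutoff for deposition is needed. We will presaturate the liquids, measure within the linear range, and correct for bulk drag. A storage modulus above the blank will be assigned to the interfacial layer, and its size and plateau time compared across salt concentrations.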